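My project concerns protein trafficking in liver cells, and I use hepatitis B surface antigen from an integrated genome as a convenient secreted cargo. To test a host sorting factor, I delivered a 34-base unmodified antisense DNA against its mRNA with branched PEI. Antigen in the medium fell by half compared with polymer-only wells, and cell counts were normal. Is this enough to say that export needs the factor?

No, because your cargo can respond to the delivery complex. Short DNA packaged in branched PEI may halve surface antigen output whichever gene it targets, and free polymer will not show this.

Make your reference a non-targeting, single-stranded, unmodified 34-mer, using equal DNA and PEI amounts. The fraction attributable to your sequence is one minus the antisense signal divided by that reference. Equal signals would leave no evidence for your factor's involvement. Since few cell models have been examined, repeat the pair with another carrier, and verify that the host transcript actually falls.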